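A cell biologist would naturally assume that deleting COSMC, the chaperone for the enzyme that builds the Core 1 sugar structure, eliminates that structure. Yet faint staining can persist in human cells, probably because a related chaperone keeps a little of the enzyme working.

Someone timing mice on an inverted grid might similarly equate a long hang with a sound grip. Impaired mice can last as long as healthy ones, probably by keeping still and hooking on with hind paws and tail. In both cases, an outcome apparently outlives its usual source because something else supplies it.

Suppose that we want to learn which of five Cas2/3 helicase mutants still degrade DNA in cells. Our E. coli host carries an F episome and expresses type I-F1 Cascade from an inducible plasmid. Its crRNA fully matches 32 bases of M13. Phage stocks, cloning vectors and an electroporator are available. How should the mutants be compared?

Plaque counting is tempting, but it records only whether infection succeeds, and any second obstacle to infection will conceal loss of the first. Here degradation corresponds to the mouse's grip, and Cascade binding to its hooked paws. Whereas the suspected spare chaperone would account for only a trace, binding can supply the whole signal, making a dead mutant appear normal.

Type I-F1 Cascade suppresses M13 without Cas2/3, so equal protection is no evidence of retained activity. Instead, clone the protospacer and PAM into a multicopy plasmid. Transform each strain with it and, separately, with a non-target plasmid. Plate dilutions with inducer and selection for all plasmids, and divide non-target by target colonies per microgram, in at least three independent experiments. Include wild type and a Cascade-only strain. Cascade partly interferes with plasmids too, so credit each mutant only with its excess over that baseline.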